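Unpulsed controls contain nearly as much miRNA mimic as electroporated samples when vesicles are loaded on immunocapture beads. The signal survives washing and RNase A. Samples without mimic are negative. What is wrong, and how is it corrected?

Most likely, mimic is sticking to the beads and masking loading. RNase A cuts duplex and modified RNA poorly at physiological salt, and extra enzyme or washing helps little.

1. Before adding mimic, block the vesicle-coated beads with poly(A) RNA, starting at 25 µg/mL for 5 minutes, and leave it in. Check compatibility with poly(A)-tailing assays, and confirm that the unpulsed signal falls.
2. Run beads plus mimic without vesicles, which tends to overestimate sticking. If still high, try 0.5% BSA and 0.1 mg/mL tRNA, reduce the mimic and change tubes before lysis.
3. Digest free mimic in your assay buffer. If it survives, try Benzonase with 2 mM magnesium for 30 minutes at 37 °C and confirm that it works.
4. If only vesicle samples are positive, digest with and without 1% Triton. Loss only with detergent suggests passive loading, especially with cholesterol-tagged mimic.

If background persists, electroporate in suspension without poly(A), digest, then capture. Once it falls, compare 1 and 3 kV/cm using short pulses, checking buffer alone for arcing, since the higher field may load more.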